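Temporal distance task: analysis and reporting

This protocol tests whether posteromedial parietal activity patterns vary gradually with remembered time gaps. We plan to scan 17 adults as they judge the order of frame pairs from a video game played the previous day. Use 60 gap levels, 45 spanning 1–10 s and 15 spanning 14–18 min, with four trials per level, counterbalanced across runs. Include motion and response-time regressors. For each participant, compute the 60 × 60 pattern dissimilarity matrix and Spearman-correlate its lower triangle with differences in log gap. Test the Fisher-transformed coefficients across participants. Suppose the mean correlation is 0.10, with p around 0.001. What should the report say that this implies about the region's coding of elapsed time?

The thing I'd look at first is how your gap levels populate the matrix. Of its 1,770 unique entries, 990 compare two short gaps, 105 compare two long gaps, and 675 compare a short gap with a long one. In natural log units, differences reach only 2.3 within the short group and 0.25 within the long group, whereas every cross-group difference is at least 4.4. The cross-group entries therefore occupy the entire top 38% of the model's ranks.

Spearman correlation protects you from extreme magnitudes, but it preserves that separation. A simple same-group versus different-group model correlates at roughly 0.84 with your ranked model. A region with one pattern for seconds and another for minutes, and no gradation at all, would need only a correlation of about 0.12 with that binary model to give your 0.10. The small p value shows that the effect is consistent across people, which a categorical difference could easily be.

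Such a difference is also plausible psychologically. Frames seconds apart usually share a scene and an event, while frames a quarter of an hour apart usually do not, and judging their order may involve a different retrieval strategy. Response-time regressors absorb some difficulty effects but will not remove these differences.

I would report that posteromedial parietal pattern dissimilarity was associated with log-gap differences (mean rho 0.10, p around 0.001), but that this analysis cannot distinguish graded coding from a distinction between seconds and minutes. To test gradation, repeat the analysis within the 45 short levels, which span a useful tenfold range, controlling for frame similarity. You can also test log gap across the full matrix while controlling for group membership. The long levels span too little to help much alone. A surviving effect would support graded coding over 1–10 s, while a claim of continuous coding from seconds to minutes needs intermediate gaps, which I would add before scanning.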